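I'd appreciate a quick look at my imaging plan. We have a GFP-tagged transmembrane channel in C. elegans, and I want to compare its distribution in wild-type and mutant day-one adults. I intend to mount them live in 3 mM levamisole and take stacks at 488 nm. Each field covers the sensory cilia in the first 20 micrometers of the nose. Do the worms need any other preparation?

Your live preparation is suitable. When autofluorescent gut granules obscure a membrane-anchored reporter, a brief fixation in 95°C water is useful for removing their glow. Your field, however, lies at the tip of the nose, well ahead of the intestine, so it contains no gut granules and heating would offer no benefit.

Mount the worms in levamisole as planned, and image both genotypes in one session with identical, nonsaturating settings. Subtract local background, measure intensity along each cilium, and compare the profiles with each animal as one observation.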